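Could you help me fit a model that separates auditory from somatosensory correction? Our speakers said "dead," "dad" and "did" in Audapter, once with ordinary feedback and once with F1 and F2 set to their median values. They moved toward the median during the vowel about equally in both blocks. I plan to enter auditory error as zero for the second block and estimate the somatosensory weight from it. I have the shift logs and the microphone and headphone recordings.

Measure that auditory error before fitting anything. Shifting live speech introduces estimation and filtering errors, and these can leave something like half of a small natural deviation in the output. Entering zero would credit any response to that remainder to somatosensation.

1. Retrack both recordings with independent offline software, since the logs contain only the requested shifts.
2. Average each over 5–30% and 40–60% of the vowel. The early window matters most, because it supplies the error that could drive correction.
3. Convert to cents using 1200 × log2(F / baseline median), with offline medians by speaker, vowel and window.
4. Take each trial's Euclidean distance from the median in F1–F2 cents. Divide each speaker's mean heard distance by their mean produced distance.
5. Confirm that ordinary feedback gives about 1, and look for mistracking and constant offsets, which can inflate the remainder.

Then give the model the measured early heard deviations. If those remain substantial, this block cannot isolate the somatosensory weight. Whether speakers can hear the remainder is unsettled, so unchanged correction leaves an auditory contribution possible.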